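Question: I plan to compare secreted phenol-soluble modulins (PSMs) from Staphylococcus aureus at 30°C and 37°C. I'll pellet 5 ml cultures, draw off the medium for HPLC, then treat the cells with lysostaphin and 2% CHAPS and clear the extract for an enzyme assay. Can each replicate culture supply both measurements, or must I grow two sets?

Best answer: A workflow that throws away a fraction is worth tracing, since any analyte favoring that fraction will read low. Lipid chemists lose ceramides this way when they pour off the hexane used to remove fat.

With PSMs, lysis before CHAPS recovers less than washing intact cells, possibly because released proteins or lipids carry peptide into the pellet. For that to affect you, the measured peptide would have to be in the tube during or after lysis. Yours leaves with the medium beforehand and never meets the lysate.

One set will do. Grow independent cultures at each temperature, take both samples from each as planned, and report the HPLC result as PSM in the medium.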